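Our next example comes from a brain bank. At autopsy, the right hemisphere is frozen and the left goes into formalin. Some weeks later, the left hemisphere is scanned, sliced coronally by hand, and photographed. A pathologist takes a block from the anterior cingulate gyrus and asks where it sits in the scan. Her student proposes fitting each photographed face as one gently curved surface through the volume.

Should we let him? Think about when that model fails. In a brain scanned and cut whole, the fissure can open or close, and the halves can apparently slip past each other. One stroke then lands at two MRI depths, and you need a fit for each side, blended at the midline.

But what went into this scanner? It was one hemisphere, and that same piece went under the knife. There is no second half to slip, even beside a cingulate block. The student is right.

So he makes one mask, reduces the grayscale photograph to MRI resolution, and matches local self-similarity using MIND descriptors. He finds the rigid pose, fits an affine transformation, and adds in-plane displacements at around 32 control points. He finishes by adjusting depth and in-plane displacements together, leaving room for six or seven millimeters of depth, because a lone hemisphere still bends.

Then he overlays the gray-white boundary, measures error at landmarks he did not fit, and gives the pathologist her coordinates.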